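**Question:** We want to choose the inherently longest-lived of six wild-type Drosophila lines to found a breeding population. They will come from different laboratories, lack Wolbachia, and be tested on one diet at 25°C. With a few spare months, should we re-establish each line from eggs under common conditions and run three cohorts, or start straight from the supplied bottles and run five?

**Best answer:** Each line is represented by one stock with its own past. Anything acquired during that past will pass for a trait of the line, however often you measure it. Wheat mappers meet this when a line supposedly missing a chromosome tip retains a tiny piece of it: every repeat puts the same markers in the wrong place.

Your hidden extra could be Nora virus, a common, often symptomless infection that probably shortens life. A clean line might seem to outlive an equally good infected one by 30–60%, and you would choose founders for their infection history. Even medians of 45–60 days could conceal this.

Take the first route, and make it a proper cleaning. Screen all six by RT-qPCR at three weeks or older. Soak embryos in 3% bleach for three minutes, rinse twice, and supply fresh food or cultured commensals, with no feces from untested flies. Keep them away from uncleaned stocks, and retest both the descendants and each aged cohort, since the virus can come back.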